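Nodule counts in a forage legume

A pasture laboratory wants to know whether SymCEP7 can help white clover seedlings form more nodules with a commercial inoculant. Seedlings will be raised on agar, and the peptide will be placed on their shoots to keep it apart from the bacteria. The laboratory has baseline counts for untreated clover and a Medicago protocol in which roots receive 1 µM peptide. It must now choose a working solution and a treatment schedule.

A concentration must be established afresh when the delivery route changes, because even the direction of its effect may change. In Medicago, 1 µM SymCEP7 is about optimal on roots, yet on petioles it makes nodules fewer and later. Petiole doses of 10 pM to 10 nM are stimulatory, and 100 nM has no detectable effect. The shift probably arises because shoot application avoids the root endodermis on the way to CRA2, the receptor acting in shoot vasculature. The inhibition itself is unexplained.

White clover also responds positively to 10 nM on the shoot, but its inhibitory threshold is unknown and must be measured.

1. Prepare water and a tenfold series from 1 pM to 1 µM. Make the 10 nM positive control carefully, since a tenfold excess could erase its benefit.

2. Raise about 24 seedlings per dose on nitrogen-free agar slopes, keeping shoots off the medium.

3. At four days old, give each seedling 10 µl on its cotyledon petioles. Restore that volume daily for five days without runoff.

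4. Begin by the time of inoculation, because the susceptible root zone responds for only about 48 hours. Starting a day afterwards appears ineffective in Medicago, although evidence is sparse, and a delayed group would check this in clover. Any root-treated comparison needs at least 48 hours of pretreatment.

5. Score nodules at 14 days and on an earlier date to reveal delays. Repeat independently.

6. Analyse dose as a categorical factor, with two-sided comparisons against water. A monotonic fit would conceal a reversal.

7. If nodulation is unchanged or reduced, try weaker solutions before abandoning the treatment. Where suitable mutants and assays exist, verify that promotion requires the receptor and that 10 nM raises shoot miR2111 precursors at 48 hours only in the wild type.

The curve needs remeasuring before the treatment moves from plates to pots.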